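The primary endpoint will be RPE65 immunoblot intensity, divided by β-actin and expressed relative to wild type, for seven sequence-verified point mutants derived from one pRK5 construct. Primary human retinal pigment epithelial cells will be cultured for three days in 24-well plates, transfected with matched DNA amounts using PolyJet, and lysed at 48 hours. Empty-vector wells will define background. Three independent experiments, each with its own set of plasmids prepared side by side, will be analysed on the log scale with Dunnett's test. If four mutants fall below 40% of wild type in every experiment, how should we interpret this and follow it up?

We will conclude that these four substitutions lower steady-state RPE65 abundance, most likely through misfolding and faster degradation, and report each ratio with its Dunnett-adjusted confidence interval.

Because β-actin corrects for loading only, poorer DNA delivery could in principle also weaken a band. To explain this result, however, the same four plasmids would have to transfect at least 2.5-fold worse than wild type every time. They share its backbone and size, DNA amounts are matched, and a point mutation has no appreciable effect on packaging by PolyJet. Preparation quality can vary, but it is very unlikely to penalise the same four constructs across three separate, side-by-side sets. The reduction can therefore be attributed to the mutations.

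Follow-up will address the mechanism. A cycloheximide chase will test for shorter half-lives, and treatment with MG132 or bafilomycin will indicate whether loss is proteasomal or lysosomal. Blotting soluble and insoluble fractions will reveal any aggregation, while recovery during culture at 30°C would support a folding defect.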